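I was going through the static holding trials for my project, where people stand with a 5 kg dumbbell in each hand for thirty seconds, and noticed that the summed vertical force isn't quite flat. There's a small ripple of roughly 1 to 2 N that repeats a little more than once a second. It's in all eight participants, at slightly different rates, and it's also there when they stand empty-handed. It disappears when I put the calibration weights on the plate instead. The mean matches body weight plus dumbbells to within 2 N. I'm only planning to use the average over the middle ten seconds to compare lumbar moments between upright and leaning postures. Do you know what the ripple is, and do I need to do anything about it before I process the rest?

That is almost certainly the heartbeat, and you don't need to do anything about it. Each beat accelerates blood through the heart and aorta, and the plate picks up the body's recoil, known as the ballistocardiogram. A newton or two at a little over 1 Hz is what you'd expect, and it explains why the rate varies between people and why calibration weights give a flat trace.

Your ten-second window covers a dozen or so beats, so the ripple averages to practically zero. Even unaveraged, it is only about 0.2% of the total force, and agreement within 2 N of the expected weight says your vertical calibration is good.

You can process the rest as planned:

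1. Keep your usual low-pass filter. Lowering the cutoff to remove the ripple would gain you nothing.
2. Calculate the lumbar moment frame by frame, then average over the same middle ten seconds in every trial.
3. Glance at trunk angle and dumbbell position in that window, especially in the leaning trials. If the dumbbells drift 2 cm forward, the moment changes by about 2 Nm, which matters far more than the ripple.

For your methods, it's enough to say that moments were averaged over the middle ten seconds of each hold.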